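An identifying tag, tested in a few places, may belong to something else in the places left untested. In mice, the G42 reporter identifies fast-spiking neurons in neocortex. In piriform cortex its cells fire more slowly and need far less current, so treating them as the familiar type misdescribes that type.

In flies, a genetic tool for stimulating "brain" neurons can produce extra sleep followed by a deficit. The deficit probably arises in nerve cord cells that the tool also reaches. Both errors attach one population's behaviour to another.

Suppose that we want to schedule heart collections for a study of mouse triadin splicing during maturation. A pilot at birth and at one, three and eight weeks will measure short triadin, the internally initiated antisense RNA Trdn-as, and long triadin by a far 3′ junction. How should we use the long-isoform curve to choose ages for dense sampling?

The schedule rests on one tag keeping its meaning at every age. If it has two bearers, the curve blends their histories.

| Tag | Intended target | Other bearer |
|---|---|---|
| G42 | Fast-spiking cells | Slower piriform cells |
| Fly tool | Brain neurons | Cord neurons |
| Distal junction | Long mRNA | Internally started RNA |

In mouse heart, the Trdn-as promoter also yields a sense transcript, with an unannotated first exon spliced to triadin's 3′ exons. Distal values will run high, and a peak might reflect this promoter's activity, sending us to the wrong ages.

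Build the curve with a forward primer upstream of that promoter, around shared exon 8, and a reverse primer across the splice in skeletal-specific exons 9–10. Calibrate every age to the same skeletal muscle RNA, and concentrate collections where this upstream curve changes.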